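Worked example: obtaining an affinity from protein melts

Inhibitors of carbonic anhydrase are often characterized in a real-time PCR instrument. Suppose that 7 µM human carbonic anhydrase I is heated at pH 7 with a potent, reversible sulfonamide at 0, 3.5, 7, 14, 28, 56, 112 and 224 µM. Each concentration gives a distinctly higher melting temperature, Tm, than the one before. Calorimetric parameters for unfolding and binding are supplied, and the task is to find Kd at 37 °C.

Begin by looking beyond one equivalent. Some picomolar ligands produce a flat line in this region, perhaps because the complex dissociates too slowly. Those cases call for a curve fixed at the stoichiometric point and a cross-check at a second pH. Here stabilization continues from 7 to 224 µM, as expected at equilibrium. The ordinary fit to all eight points is therefore appropriate, and dropping the upper doses would waste information.

Work in kelvin and molar units. First calculate the unfolding free energy at each melting temperature T from the ligand-free value T₀ and the supplied unfolding enthalpy and heat capacity change:

ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

The unfolding constant is then Ku = exp(−ΔGu/RT). Next, express the temperature dependence of affinity through the binding enthalpy:

Kd(T) = Kd(310 K) exp[(ΔHb/R)(1/T − 1/310)]

Finally, relate total ligand, Lt, to total active protein, Pt:

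Lt = (Ku − 1)[Kd(T) + Pt/(2Ku)]

Adjust Kd(310 K) until the predicted melting temperatures best match the entire series. Treat the result as uncertain by about a factor of two.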